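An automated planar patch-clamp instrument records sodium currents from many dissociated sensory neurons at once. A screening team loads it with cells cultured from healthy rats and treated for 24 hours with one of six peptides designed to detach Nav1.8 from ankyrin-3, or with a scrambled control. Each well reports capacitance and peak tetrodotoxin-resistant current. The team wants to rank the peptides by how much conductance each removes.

Conductance, peak current density divided by driving force, reflects surface channels. Model it as G = B + A, where A is the share that needs ankyrin to stay there. A peptide removing fraction f of that share gives a difference of fA. At rest A appears negligible, so every peptide scores near zero, however many wells are recorded. Sensitization enlarges A, making f detectable.

Therefore, after pretreatment, apply 250 µM 8-Br-cAMP for 30 minutes at 37°C, record immediately, and rank against stimulated scramble. This model is provisional, so verify on each plate that stimulated scramble exceeds unstimulated scramble.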